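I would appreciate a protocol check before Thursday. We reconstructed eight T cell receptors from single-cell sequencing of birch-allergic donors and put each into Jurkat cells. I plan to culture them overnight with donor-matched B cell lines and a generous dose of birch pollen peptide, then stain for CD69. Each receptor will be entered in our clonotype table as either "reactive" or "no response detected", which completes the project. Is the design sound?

CD69 accumulates towards a plateau during stimulation, so weak and strong receptors can end up looking alike after a night in culture. That matters when the aim is to compare their sensitivity, which calls for a reading at about 4 hours. Your table records only whether each receptor responds. A weak receptor that catches up by morning will correctly be called reactive, so go ahead with the overnight design.

1. Check surface CD3 on all eight lines. A receptor that has not reached the surface cannot be tested fairly.
2. Load the matched B cells with peptide, and treat a second portion with the same amount of vehicle.
3. Plate 100,000 Jurkat cells with 50,000 B cells per well. Give every line three peptide wells and three vehicle wells, because background can vary between receptors.
4. Run receptor-negative Jurkat cells under both conditions to show that any response requires the introduced receptor. Put each test line on plate-bound anti-CD3 as well, to establish that it can induce CD69.
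5. Incubate all wells for about 20 hours.
6. Stain for viability, CD3, CD20 and CD69. Analyse live, single, CD20-negative cells, so that CD69 on B cells is not counted.
7. Compare each line's peptide wells with its own vehicle wells, looking at fluorescence intensity and percentage positive.

Enter "reactive" when peptide consistently raises CD69 clearly above vehicle and the receptor-negative cells remain at baseline. Enter "no response detected" when peptide has no effect but anti-CD3 works. If a line responds to neither, its test is uninformative, so check the cells and repeat it.

Note the peptide dose and incubation time beneath the table. The entries will establish recognition under those conditions, without implying that the reactive receptors are equally sensitive. You do not need an early plate for that conclusion.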